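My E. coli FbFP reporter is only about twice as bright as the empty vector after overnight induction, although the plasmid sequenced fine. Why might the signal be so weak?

Most likely it works but is buried in background, since FbFPs are much dimmer than GFP and both cells and LB fluoresce at similar wavelengths. Wash into PBS, read at about 450 nm excitation and 495 nm emission, and compare with empty vector per OD. Standard 488 nm excitation misses much of the signal.

If it stays weak, run soluble and insoluble fractions on a gel. An insoluble band calls for less inducer at 25 °C. Little protein suggests plasmid loss, poor translation or degradation, so try a fresh transformant induced for four hours, then a stronger ribosome binding site. Plenty of soluble protein suggests too little FMN to fill it, so stronger induction won't help. In minimal medium, strongly expressed EcFbFP and PpFbFP can fade as cells grow, so try iLOV if their signal per OD starts higher and then falls.

If your samples can be aerated before reading, superfolder GFP is the surest fix.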